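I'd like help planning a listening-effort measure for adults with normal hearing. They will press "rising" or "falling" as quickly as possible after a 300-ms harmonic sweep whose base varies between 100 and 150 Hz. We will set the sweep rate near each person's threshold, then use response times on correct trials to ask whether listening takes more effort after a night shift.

Fix the threshold task first, because it determines both your difficulty setting and which trials count as correct. Adults label shallow sweeps partly by height, even with a varying base. Across your range, accuracy swings by roughly 40 percentage points.

Have them hear a reference and two sweeps, one reversed, all with shared frequency limits, and select the outlier. That removes most of the bias. Essential naming would instead call for matched ranges and thresholds at d′ = 0.77, where both tasks roughly coincide.

Effort needs no direction label, so set rates at the odd-one-out 0.77 threshold and time those choices.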